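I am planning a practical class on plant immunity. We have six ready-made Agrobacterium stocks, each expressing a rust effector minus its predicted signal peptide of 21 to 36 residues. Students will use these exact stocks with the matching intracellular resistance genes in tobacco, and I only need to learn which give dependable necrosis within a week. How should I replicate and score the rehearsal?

Each construct carries a deletion intended to remove one function, and such changes can disable a second that depends on the same region. A mutation that covers one antibody site on HIV's envelope, for example, also blocks antibodies to the site beside it. Your longest deletions may likewise have cost recognition along with secretion, perhaps by cutting into the mature protein.

That misleads someone who takes a silent construct to mean that the natural effector is unrecognised. Your question is about the stocks themselves. One that fails through excessive trimming is just as unsuitable for the class as one that fails for any other reason.

Test them as they are. Infiltrate each with and without its resistance gene on about six plants, rotating leaf positions, and repeat with fresh cultures. Score on day seven, and choose the stocks that most consistently give necrosis while their control patches stay green.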